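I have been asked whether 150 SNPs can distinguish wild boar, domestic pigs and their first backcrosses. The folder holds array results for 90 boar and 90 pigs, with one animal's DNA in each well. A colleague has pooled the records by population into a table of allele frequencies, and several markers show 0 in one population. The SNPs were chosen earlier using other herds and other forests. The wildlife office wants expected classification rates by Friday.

Can I take these frequencies at face value? I would hesitate if DNA from many animals had been mixed before going on the array. Frequencies then come from signal intensities, which add noise and may miss rare shared alleles. That can inflate Fst and simulated power even after probe correction. I would have to measure the inflation on samples typed both ways, move frequencies off 0 and 1, and nudge the populations together.

But each well held one animal. My colleague only combined records, so these frequencies are counts from individual genotype calls. A zero means that no sampled animal was called as a carrier, with the ordinary uncertainty of a sample of 90. Shifting the frequencies would compensate for a measurement error these data do not have. The markers also came from other populations, which deals with selection bias.

I will check call rates and use the table as it stands. I will simulate both parental classes, F1s and backcrosses, classify them against separately simulated reference animals, and report the proportion correct in each class.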